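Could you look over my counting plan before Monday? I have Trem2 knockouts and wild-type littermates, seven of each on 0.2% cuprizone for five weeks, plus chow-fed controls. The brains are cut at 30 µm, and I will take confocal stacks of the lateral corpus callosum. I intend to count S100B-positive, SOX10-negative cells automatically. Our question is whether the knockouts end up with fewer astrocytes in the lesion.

I would plan on GFAP for this site. S100B catches almost all GFAP-positive cells in midline lesions, but laterally it can overlook about a third, and SOX10 exclusion cannot bring them back. A genotype that merely changes S100B expression could appear to lose astrocytes.

1. Settle the marker first, because that estimate has little replication and may not apply to knockouts. Stain spares from all four groups for GFAP, S100B, SOX10 and DAPI, imaging at one fixed distance from the midline.
2. Sort SOX10-negative cells into GFAP only (G), S100B only (S) and both (B). GFAP coverage is at most (G+B)/(G+S+B), and S100B coverage is at most (S+B)/(G+S+B). Go ahead with GFAP if its coverage is high and comparable across groups.
3. Segment nuclei in 3D and score the surrounding shell, accepting only GFAP continuous with a soma or emerging processes. Compare with blinded hand counts in each group.
4. Report GFAP-positive astrocytes. Since reactivity raises GFAP, confirm any genotype difference with an independent marker before saying that total number changed.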